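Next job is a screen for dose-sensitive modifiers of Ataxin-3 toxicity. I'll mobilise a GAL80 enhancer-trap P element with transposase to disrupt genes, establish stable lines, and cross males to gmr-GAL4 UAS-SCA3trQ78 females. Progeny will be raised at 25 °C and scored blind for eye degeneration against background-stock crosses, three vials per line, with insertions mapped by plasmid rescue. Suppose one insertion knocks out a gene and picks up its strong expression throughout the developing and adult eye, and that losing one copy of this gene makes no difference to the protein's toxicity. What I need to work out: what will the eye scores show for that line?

An enhancer trap expresses its cargo in the pattern of nearby enhancers, and this cargo, GAL80, binds GAL4 and blocks transcriptional activation. Could that reduce transgene expression enough to matter? Here it will, since GAL80 is made strongly in the same eye cells as gmr-GAL4, throughout the period of damage. Much less SCA3trQ78 will be produced.

The line will therefore score as a strong suppressor, with near-normal eyes in all three vials, although losing one gene copy does nothing. Blinding and background crosses won't expose this. I should check for silencing of gmr-GAL4 UAS-GFP and test an independent GAL80-free allele, which should give no rescue. Better still, I'll screen with an element lacking GAL80.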